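Dear student,

A preparation keeps changing for as long as its own machinery is allowed to run. Cattle blood is a good example. Its neutrophils, which are short-lived white cells, begin programmed death within hours, even when refrigerated. Tubes processed late give weaker responses, so a difference in transport time can pass for a difference between animals.

Something comparable befalls DNA copied by Taq polymerase. While fragments await sizing, they can acquire an additional base, probably because the enzyme is still active. The longer the queue, the less of the true length remains. Either way, the timetable gets into the result.

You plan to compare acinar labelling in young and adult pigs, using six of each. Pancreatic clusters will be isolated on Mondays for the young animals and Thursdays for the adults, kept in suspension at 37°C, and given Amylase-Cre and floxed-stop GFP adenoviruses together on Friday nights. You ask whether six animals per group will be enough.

Your groups wait unequal times in a condition that permits change, so they may retain unequal amounts of their starting state. Here the perishable item is amylase promoter activity. If pig cells become duct-like as human cells do, both groups will label poorly, and the longer wait will penalise the young. More animals would only make a false age effect more convincing.

The remedy departs from my examples, where refrigeration is inadequate. Human acinar cells keep their identity at 4°C and can be transduced by adenovirus there, giving nearly 30% labelling after rewarming, which exceeds the yield of a warm night. Pigs need a pilot before you settle numbers. On isolation day, divide a preparation between overnight exposures at 4°C and 37°C, using a multiplicity of 100 per virus and a constitutive GFP delivery control. Wash, and score after five days at 37°C. If cold wins, start every animal's cold transduction on its own isolation day.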